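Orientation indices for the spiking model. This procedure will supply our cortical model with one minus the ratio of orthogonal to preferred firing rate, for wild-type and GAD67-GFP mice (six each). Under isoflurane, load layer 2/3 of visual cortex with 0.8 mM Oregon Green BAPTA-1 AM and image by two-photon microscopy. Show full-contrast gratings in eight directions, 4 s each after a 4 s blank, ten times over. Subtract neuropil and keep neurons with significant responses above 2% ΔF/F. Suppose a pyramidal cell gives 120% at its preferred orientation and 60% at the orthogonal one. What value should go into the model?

Direct substitution gives 1 − 60/120 = 0.5, but that assumes fluorescence is proportional to firing rate. OGB-1 reports the fraction of dye bound to calcium, and its affinity is high, with a Kd of roughly 200 nM. It is already partly bound at rest, leaving a maximum ΔF/F in cells of roughly 150 to 250%. For compression to be negligible, both responses would have to be small compared with that ceiling. Your preferred response is about halfway there or more.

For simple binding, the calcium rise is proportional to R/(M − R), where R is the response and M is the ceiling. With M at 200%, the preferred response gives 1.5 and the orthogonal gives 0.43. If calcium rises roughly in proportion to firing rate, the rate ratio is 0.29 and the index is 0.71. Ceilings of 250% and 150% give about 0.66 and 0.83. An index truly equal to 0.5 would instead produce an orthogonal response near 86% with the middle ceiling.

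Residual neuropil could also add an untuned signal to both responses, but after subtraction it should be a few percent, which is small beside 60%. Carryover from the preceding grating should be minor too, since the signal decays with a time constant of roughly a second or two and you allow four seconds.

I would enter about 0.7 as a provisional value, and test the model over roughly 0.65 to 0.85. Using 0.5 would make this cell too broadly tuned. To fix the value, record spikes in cell-attached mode during imaging in a subset of cells, and use that curve to convert responses to rates before calculating indices. Do this in both strains, because if GAD67-GFP mice fire more owing to reduced GABA synthesis, greater saturation would make them look less selective even with identical spike tuning.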